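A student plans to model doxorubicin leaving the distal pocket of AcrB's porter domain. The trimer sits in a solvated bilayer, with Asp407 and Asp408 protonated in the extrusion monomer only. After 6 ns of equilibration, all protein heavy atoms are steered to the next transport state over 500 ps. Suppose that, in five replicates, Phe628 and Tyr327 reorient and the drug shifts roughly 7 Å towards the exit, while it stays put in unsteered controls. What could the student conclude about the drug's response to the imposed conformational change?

It helps to separate what is driven from what is free. Phe628 and Tyr327 are steered along with every other protein heavy atom, so their reorientation is an input and would be expected even without the drug. Doxorubicin feels no steering force directly, so its displacement reports how it responds to the changing protein and solvent. If it were indifferent to that change, it would rattle around its starting site or wander inconsistently. Five shifts towards the exit, with none in the controls, argue against that.

Could something else give the same signal? Movement of the whole domain could carry a still-bound drug along. However, this would have to supply most of the 7 Å, which is a lot for the pocket as a whole to travel. Measuring the drug against the surrounding residues after alignment settles the point using the existing trajectories.

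The protonation of Asp407 and Asp408 might also seem a concern, since it drives the real cycle. Here, though, the steering supplies that drive and dictates the side-chain positions. The aspartates lie several nanometres away in the membrane domain, so their screened electrostatic pull on the drug should be small beside direct contact with a closing pocket. The assignment is also conventional and shared by the controls. It is unlikely to change the result.

The student can conclude that, in this model, the imposed transition is sufficient to dislodge doxorubicin from its distal binding position and move it reproducibly about 7 Å towards the exit. That is consistent with the pocket squeezing out its substrate during functional rotation. It describes an early step in extrusion, and does not establish complete export, a physiological rate, or that those two residues individually cause the movement.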